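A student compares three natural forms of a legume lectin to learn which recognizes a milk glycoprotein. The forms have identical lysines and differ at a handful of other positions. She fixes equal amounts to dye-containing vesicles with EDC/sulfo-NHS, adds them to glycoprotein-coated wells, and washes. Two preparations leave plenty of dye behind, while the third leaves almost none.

Is the third lectin inactive?

She cannot tell, because random coupling can abolish the signal from a protein that still binds.

Why don't matching lysines make the comparison fair?

Other residues probably influence which lysines react and how the protein approaches the membrane, changing the amount attached and its orientation.

What should she do?

She should Avi-tag every form at the same terminus, away from the sugar-binding site, biotinylate with BirA, and remove leftover biotin. After titrating on one streptavidin vesicle batch, she should compare equal loadings no higher than the peak.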